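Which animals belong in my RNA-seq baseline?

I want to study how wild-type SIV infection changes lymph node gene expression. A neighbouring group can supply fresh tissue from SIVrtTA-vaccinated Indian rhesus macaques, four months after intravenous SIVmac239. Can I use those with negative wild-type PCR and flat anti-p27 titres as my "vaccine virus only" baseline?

Those results aren't enough. Node CD8+ T cells respond to challenge-specific Nef even among such animals, which probably means wild-type virus infected cells and was then contained. There are also unquantified, anecdotal signs of Nef in their spleens.

Ask for tissues from unchallenged vaccinees matched for vaccine and time since vaccination. Compare the groups blind, using cytokine staining of node cells stimulated with challenge-specific Nef peptides, and KK77 staining of spleen. Similar reactions in both groups justify no relabelling. If signals are exclusive to challenged animals, leave the positive ones out of your baseline.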